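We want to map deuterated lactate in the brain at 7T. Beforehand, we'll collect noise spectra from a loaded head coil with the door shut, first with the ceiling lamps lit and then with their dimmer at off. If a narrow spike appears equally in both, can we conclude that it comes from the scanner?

Your test treats a disabled source as an absent one. Whatever activity survives the disabling will appear on both sides and seem to belong to something else. A traditional binding-site mutation in bacterial RNA polymerase makes that site look minor for surviving DNA damage, possibly because some binding persists.

Your dimmer could clear the lighting just as wrongly. Dark fittings may still interfere at the deuterium frequency, probably through live power supplies, so you could end up searching a healthy scanner.

Ask facilities for the lighting circuit breaker, which may be in the technical room, and for confirmation that it's safe to switch. Repeat both recordings against a breaker-off reference at fixed gain and bandwidth. If the spike persists, examine other equipment and the door seal. If it repeatedly vanishes, keep the breaker off during every acquisition.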